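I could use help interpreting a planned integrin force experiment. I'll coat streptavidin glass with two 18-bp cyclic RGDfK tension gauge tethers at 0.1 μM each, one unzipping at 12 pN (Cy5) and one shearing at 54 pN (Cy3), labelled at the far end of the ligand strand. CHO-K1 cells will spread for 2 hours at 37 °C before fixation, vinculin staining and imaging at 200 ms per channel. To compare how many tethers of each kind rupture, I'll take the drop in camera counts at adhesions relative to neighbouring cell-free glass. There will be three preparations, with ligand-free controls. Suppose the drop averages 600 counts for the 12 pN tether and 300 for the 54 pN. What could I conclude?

When a tether ruptures, its ligand strand leaves with the dye, so darkening should track the number lost. But I need to ask what one lost molecule is worth in each channel. The 600 counts come from Cy5 and the 300 from Cy3, with different illumination, filters, dye brightness and camera sensitivity. Equal exposure times don't equalise those, and subtracting neighbouring glass removes the baseline without correcting the scale. A twofold difference in counts per molecule would erase the apparent result, and differences that large are entirely ordinary.

For example, if intact glass gave 6,000 counts above background in Cy5 and 1,500 in Cy3, the losses would be 10% and 20%. With equal surface densities, twice as many 54 pN tethers would have ruptured, the opposite of the raw reading. Three preparations would simply repeat that bias.

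I also wonder about nucleases or spontaneous strand loss over two hours. Uniform loss is reflected in the neighbouring glass, and cell-associated degradation is unlikely to dominate with CHO-K1 cells. The ligand-free controls help here, provided cells actually attach over those tethers, but they cannot calibrate the two colours.

So I could conclude that both tethers are lost at adhesions, consistent with integrin-driven rupture, but not that twice as many 12 pN tethers rupture, or even that more do. I would divide each drop by that channel's nearby intact signal, after subtracting the background from undyed glass and correcting for uneven illumination. That gives the fraction of each tether ruptured. Equal coating concentrations make similar densities plausible, but to compare numbers I would confirm this or calibrate counts per molecule for each dye. Swapping the dyes between tethers would then check that the difference follows the tether.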